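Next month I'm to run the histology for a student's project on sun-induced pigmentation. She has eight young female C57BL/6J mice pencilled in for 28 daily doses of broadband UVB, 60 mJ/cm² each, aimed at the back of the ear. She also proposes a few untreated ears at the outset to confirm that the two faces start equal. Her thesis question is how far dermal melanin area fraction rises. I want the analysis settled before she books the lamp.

I'll ask her to carry a matched, unirradiated group through all 28 days, with identical depilation and anaesthesia, and use it as the reference.

Her opening check would probably pass, since the faces are similar in untreated mice. It still wouldn't justify using the inner face as a baseline. On this schedule, that shaded face ends up with dermal melanin below the untreated level, and measuring from there would enlarge the apparent rise on the back of the ear. Pigment might move across, or thickening might dilute the stained fraction. The cause is unknown, but the design is the same either way.

I'll stain both groups in one run and outline epidermis and dermis separately on each face. Each of those four regions gets compared with the same region in controls. Then I'll total the faces for each layer and compare again before she writes anything about a net gain.

For her thesis question, she will report dorsal dermis in irradiated mice minus dorsal dermis in the unirradiated ones.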